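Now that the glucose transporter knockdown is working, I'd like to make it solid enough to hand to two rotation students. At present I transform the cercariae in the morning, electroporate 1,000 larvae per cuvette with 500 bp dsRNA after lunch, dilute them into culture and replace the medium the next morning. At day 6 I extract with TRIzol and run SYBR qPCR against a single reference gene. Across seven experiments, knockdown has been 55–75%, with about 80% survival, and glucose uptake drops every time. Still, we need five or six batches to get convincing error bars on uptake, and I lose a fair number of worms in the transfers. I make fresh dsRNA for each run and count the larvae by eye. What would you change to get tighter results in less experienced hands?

I'd tighten the uptake assay first, since uneven worm numbers probably cause much of your scatter. Photograph and count live larvae in each well just before the assay, and normalise to that. Run three or four wells per condition, fix the incubation time, and express uptake relative to the same batch's irrelevant dsRNA control.

Next, try six days in 30 µg/ml dsRNA without electroporation, which saves transfers. Fresh larvae take up long dsRNA mainly from the medium, so your next-morning change may limit knockdown. This varies between labs, so compare it with your current protocol before switching.

Make one large dsRNA batch and freeze single-use aliquots. If you keep electroporating, pool cuvettes for each treatment. Resuspend before every dispense. To reduce losses, use wide-bore tips rinsed in BSA and change medium in the well after the larvae settle, replacing the dsRNA.

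Add a second validated reference gene, and have each student do one run beside you. Agree pass marks beforehand, such as 70% survival and 50% knockdown, and still plan on three or four independent batches.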